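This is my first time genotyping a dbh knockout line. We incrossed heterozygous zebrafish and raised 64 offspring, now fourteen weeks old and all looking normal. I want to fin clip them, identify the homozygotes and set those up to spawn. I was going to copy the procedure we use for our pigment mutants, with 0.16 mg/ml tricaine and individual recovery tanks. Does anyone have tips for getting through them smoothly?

Adult dbh homozygotes look like their siblings, yet they often die after 0.16 mg/ml tricaine and survive 0.08 mg/ml. About sixteen of your fish should be homozygous, so handle all 64 as though they were. Trying your normal bath on a few is misleading, because three out of four will be siblings that tolerate it.

Before netting anything, dilute 6 ml of buffered 4 mg/ml stock with 294 ml of system water. Put in one fish at a time and expect a longer wait. Clip when it has rolled over and ignores a light tail pinch, with its gill covers still beating steadily. Transfer it directly to fresh water, flush the gills if breathing weakens, and watch until it swims properly. Check again that evening and the following morning.

Leave persistent responders unclipped and ask your vet, since intermediate concentrations are unproven. The half dose is itself only a working value, so genotype anything that dies.

Spawning sometimes kills homozygotes too. Keep spares, handle them little, inspect them afterward, and propagate the line through heterozygotes.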